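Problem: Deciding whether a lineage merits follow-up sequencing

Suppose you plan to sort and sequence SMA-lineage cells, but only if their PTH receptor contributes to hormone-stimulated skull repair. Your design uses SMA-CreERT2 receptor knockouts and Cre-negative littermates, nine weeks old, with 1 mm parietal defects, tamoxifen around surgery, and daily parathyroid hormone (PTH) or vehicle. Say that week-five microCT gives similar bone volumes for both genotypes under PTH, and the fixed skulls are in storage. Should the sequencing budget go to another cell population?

Most people would first test the bone volumes, find no difference and move on to another lineage. That could discard the right cells, since pooled microCT can miss a loss that histology detects in this knockout.

About 60% of new bone forms on the dural surface, which SMA-CreERT2 barely labels. The driver reaches the leading edge and outer surface, which supply roughly 30% and 10%. Base the sequencing decision on those two sites.

1. Before looking at slides, name new bone area at the outer surface and leading edge as the primary outcome.
2. Confirm that both genotypes received tamoxifen. For any further cohort, a workable schedule is 1 mg per mouse intraperitoneally on days −2, 2, 4, 6 and 14 relative to surgery.
3. Inspect labeling in injured Ai9 reporter mice given your schedule. If none are available, proceed by site anyway.
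4. Decalcify the stored skulls with both bone surfaces intact. Cut 10 μm sagittal sections through each defect's center, and stain with hematoxylin and eosin.
5. Separate new bone from old by the cement line, staining and collagen alignment.
6. Trace three areas: above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Keeping these apart is the essential step. Follow the bone outward along both surfaces, because tracing only inside the hole leaves surface bone out.
7. Compare genotypes within each site. Include the vehicle groups and test the genotype-by-treatment interaction, which asks whether deletion changes the response to PTH.

Expect PTH-treated knockouts to have less outer and edge bone, with little change on the dural side. Hold the budget until the tracing is finished. If deletion weakens the PTH response at the targeted sites, go ahead with sequencing the SMA lineage.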